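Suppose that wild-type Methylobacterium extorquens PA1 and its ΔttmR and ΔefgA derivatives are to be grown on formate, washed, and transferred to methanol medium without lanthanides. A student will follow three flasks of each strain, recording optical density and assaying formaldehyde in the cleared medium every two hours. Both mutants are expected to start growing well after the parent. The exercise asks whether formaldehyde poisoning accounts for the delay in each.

The usual approach treats formaldehyde in the medium as a stand-in for formaldehyde in the cell, and here it gives two different conditions the same diagnosis. Both mutants reach several times the wild-type external level. In ΔefgA, the internal peak roughly doubles and viability falls. In ΔttmR, the internal pool and viability stay normal. To tell them apart, you must measure the cells themselves, throughout the lag and alongside wild type.

1. Start every flask at an OD600 of 0.2, because lagging cultures will add little biomass. Use formate precultures, since ΔttmR shows no clear excess release once acclimated to methanol.
2. At each time point, centrifuge 5 mL at 16,000 × g. Draw off the supernatant and assay it separately.
3. Resuspend the pellet in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl.
4. Bead-beat five times for 1 minute, cooling on ice for 2 minutes after each round. Spin out the debris.
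5. Incubate 50 µL of lysate with 50 µL of 34 mM Purpald for 20 minutes. Add 33 mM periodate and read at 550 nm against standards treated identically. Spike one lysate to verify recovery.
6. Multiply the lysate concentration by the resuspension volume and divide by the total volume of the pelleted cells. Estimate the formaldehyde carried over with the pellet as residual medium volume × external concentration.
7. Plate dilutions for colony counts at the same time points.

Plot the internal pool and colony counts of each mutant beside those of the parent. Where the pool rises and counts fall, conclude that toxicity is likely and that cell death accounts for part of the apparent lag. Where both remain normal, look for another cause of the delay, however much formaldehyde the medium contains.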